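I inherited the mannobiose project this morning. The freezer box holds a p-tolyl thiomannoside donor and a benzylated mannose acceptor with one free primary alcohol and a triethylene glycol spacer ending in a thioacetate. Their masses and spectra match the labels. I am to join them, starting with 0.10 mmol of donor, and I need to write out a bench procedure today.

My habit would be to dissolve both sugars and then add promoter, but that thioacetate changes things. A reagent chosen to attack the donor's sulfur can probably attack the spacer's sulfur too, however far it sits from the alcohol. With the partners premixed, either NIS/TfOH or p-TolSCl/AgOTf could leave me with hardly any disaccharide. What matters most is that the promoter is spent before the acceptor enters. That can make a yield of around 70% attainable.

1. I will stir the donor by itself in 1.0 mL of dry dichloromethane over activated 4 Å sieves for 30 minutes and cool it to −78 °C.
2. I will deliver 0.30 mmol of AgOTf in 1:1 ether/dichloromethane straight into the liquid and allow five minutes.
3. I will measure exactly 0.10 mmol of p-TolSCl by microsyringe and add it. Any surplus would be waiting for my acceptor. The color should vanish in seconds.
4. I will check by TLC that the donor has disappeared, which normally takes under ten minutes. If color or donor lingers, I will hold back the acceptor and check my reagents.
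5. With activation complete, I will trickle 0.090 mmol of acceptor in dichloromethane down the chilled glass.
6. I will let the bath reach −20 °C over an hour, quench with diisopropylethylamine when no acceptor remains, and filter through Celite.

A lost acceptor spot could also mean decomposition. After purification I therefore need the correct mass, plus S-acetyl signals near 2.3 ppm in proton NMR and 195 ppm in carbon NMR.

Support for this comes from few substrates, and the mechanism is unproven, so I will count on 50% until I have weighed my own product. If the activated mannosyl donor dies before the acceptor arrives, I will move to an imidate or introduce the sulfur after coupling.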